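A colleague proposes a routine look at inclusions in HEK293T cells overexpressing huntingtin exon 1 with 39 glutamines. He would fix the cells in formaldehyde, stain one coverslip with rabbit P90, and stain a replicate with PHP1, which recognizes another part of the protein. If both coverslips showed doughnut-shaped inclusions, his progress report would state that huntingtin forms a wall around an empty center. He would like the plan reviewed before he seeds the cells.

Replace the PHP1 replicate with a coverslip stained with both P90 and the mouse antibody PHP9. In fixed HEK293T cells expressing this construct, P90 and PHP1 both give rings despite binding different sites, so his two coverslips would agree and still mislead him. PHP9, which recognizes the proline repeats, fills the inclusions that P90 outlines. The choice of clone matters most here, and simply moving to a different binding site is not enough.

The two antibodies belong on one coverslip so that he can compare them within a single inclusion. P90 also needs to stay because PHP9 is poor at showing diffuse huntingtin and appears to overlook some inclusions.

He should fix transfected and untransfected cells in 3.7% formaldehyde for 10 minutes and omit epitope retrieval. Blocking takes 1 hour in 1% bovine serum albumin, 5% donkey serum and 0.1% Triton X-100. The primary mixture, containing 0.5 μg/ml P90 and 3–4 μg/ml PHP9, stays on overnight at 4 °C. After washing, he should add anti-rabbit and anti-mouse secondaries with different dyes, each at 1:400, for 2 hours at room temperature. He should then record both confocal channels through the middle of each inclusion, judging background from the untransfected cells.

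The wording of the report follows from the overlay. PHP9 signal inside a P90 doughnut means that the pattern depends on the antibody, and that the center contains huntingtin which at least one antibody can reach. It does not reveal why the antibodies differ. Two filled spots mean that either antibody will do for imaging these inclusions. Two doughnuts, or a dim PHP9 image, permit no conclusion about the center, and the next thing to try would be another clone or epitope retrieval.

He should order PHP9 now and remove the empty center from his draft.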